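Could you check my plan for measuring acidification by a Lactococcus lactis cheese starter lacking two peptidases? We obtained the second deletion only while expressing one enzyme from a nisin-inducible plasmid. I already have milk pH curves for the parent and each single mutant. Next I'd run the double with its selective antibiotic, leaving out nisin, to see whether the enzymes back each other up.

Those curves could hide redundancy through leaky expression, or mimic it through antibiotic and plasmid burden. Difficult construction doesn't prove the plasmid is still needed, so try removing it. Passage in rich broth without antibiotic or nisin, pick the earliest sensitive colonies, and verify them by PCR. Sequence the parent, carrier and cured genomes. Test additional mutations by restoring each gene in the cured strain and disrupting it in the parent. Compare acidification and growth among plasmid-free strains in additive-free milk. Success isn't assured, so deplete if no healthy, suppressor-free clone emerges.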